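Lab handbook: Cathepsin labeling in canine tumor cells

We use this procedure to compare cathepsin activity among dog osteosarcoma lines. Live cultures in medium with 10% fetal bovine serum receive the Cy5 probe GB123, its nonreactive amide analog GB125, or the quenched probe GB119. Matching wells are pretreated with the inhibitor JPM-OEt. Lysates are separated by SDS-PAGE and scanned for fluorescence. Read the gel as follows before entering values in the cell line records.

1. Expect a strong band near 66 kDa with both GB123 and GB125. These probes can label serum albumin without a warhead, and the signal survives SDS, so don't assume swapped tubes.
2. Expect only weak albumin signal with GB119, apparently because its quencher stays attached.
3. Quantify individual bands that JPM-OEt suppresses and GB125 fails to label, because whole-lane totals count albumin as activity.
4. Check the GB125 pattern for each line, since the evidence comes from one probe family and albumin carryover varies.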